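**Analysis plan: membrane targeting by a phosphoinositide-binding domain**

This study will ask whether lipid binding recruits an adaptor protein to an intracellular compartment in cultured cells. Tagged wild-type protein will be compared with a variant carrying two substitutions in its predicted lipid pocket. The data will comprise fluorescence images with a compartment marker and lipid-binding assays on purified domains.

**Rationale.** A combined mutant can lose a partner too. In TKS5, R42A abolishes lipid-strip binding with little loss of endosomal recruitment in MT1-MMP-overexpressing cells, while R93A largely preserves strip binding but abolishes MT1-MMP association and recruitment. Whether other domains divide this way is open, so we will test ours.

**Primary analysis.** Wild type, each single mutant and the combined mutant will be compared for lipid binding, partner association and localisation. Candidate partners will be tested by co-immunoprecipitation with full-length protein and isolated domain. Localisation will be quantified as intensity within segmented compartments, at comparable adaptor and partner expression.

**Supporting analyses.** Wild-type protein will be followed during acute lipid depletion against vehicle. Any partner deletion construct will be assessed in cells lacking the endogenous partner, which could mask its effect.

**Decision rules.** A mutant that binds lipid but mislocalises will prompt a partner search. We will conclude that both inputs contribute if single mutants, depletion and partner disruption agree. With only combined-mutant data, we will report an intact-domain requirement and an unresolved lipid contribution.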